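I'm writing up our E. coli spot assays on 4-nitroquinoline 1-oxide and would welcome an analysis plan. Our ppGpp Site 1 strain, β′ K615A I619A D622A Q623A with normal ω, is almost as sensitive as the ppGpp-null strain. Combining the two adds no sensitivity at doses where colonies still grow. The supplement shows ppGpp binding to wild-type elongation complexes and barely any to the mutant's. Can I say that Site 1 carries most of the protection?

A binding mutant reveals a site's full contribution only when it disables that site. Trouble arises with the older β′ R362A R417A K615A ωΔ2–5 allele, which spares guanine recognition and makes Site 1 look minor. Yours removes those contacts, and you have measured the loss of binding, so the straightforward reading holds.

Show all four strains at each dose beside the untreated controls. State that Site 1 is the main route, citing the combined mutant as evidence for a shared pathway. Keep the comparison qualitative, because spots give no precise fold difference.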